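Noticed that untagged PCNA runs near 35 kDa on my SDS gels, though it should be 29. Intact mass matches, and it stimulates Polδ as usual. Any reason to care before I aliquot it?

No, go ahead and aliquot it. Human PCNA normally runs at about 33 to 36 kDa on SDS gels despite its 29 kDa mass, probably in part because it is acidic and binds SDS differently from the markers. The matching intact mass confirms that you have the right protein, and normal Polδ stimulation shows that it forms a working clamp.

A few things will make the stock easier to use:

1. Label the concentration explicitly as monomer or trimer, to avoid a threefold error later. At 1 mg/mL, it is about 35 µM monomer or 11.6 µM trimer.
2. Snap-freeze single-use portions, typically 5 to 20 µL in your usual buffer with about 10% glycerol, and store them at −80 °C.
3. Record the buffer composition and “runs near 35 kDa, intact mass correct” with the gel image, so the next person does not wonder about the same band.

Set aside a couple of tubes as the activity reference for your next prep.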